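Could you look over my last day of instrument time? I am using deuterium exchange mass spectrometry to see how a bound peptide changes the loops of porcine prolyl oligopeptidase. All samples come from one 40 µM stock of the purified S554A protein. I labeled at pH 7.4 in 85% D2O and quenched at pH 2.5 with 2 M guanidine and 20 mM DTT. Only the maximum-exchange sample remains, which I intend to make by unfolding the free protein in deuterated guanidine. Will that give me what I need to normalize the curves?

Yes, go ahead as you intended. I checked which construct you have because active prolyl oligopeptidase can digest itself during a long stay in guanidine, losing stretches that contain proline and alanine. With wild-type enzyme I would ask for an inhibited sample and an uninhibited partner. Serine 554 is the nucleophile, however, and your stock has alanine there. It is catalytically dead, so a single preparation will do.

In the morning, bring an aliquot to 6 M deuterated guanidine in buffer with reductant. Count the water carried in with the stock so that the mixture ends up at 85% deuterium. Hold it at 25 °C for roughly three hours.

Afterward, quench to the same final conditions as before, and keep your pepsin digestion and gradient unchanged so that back-exchange is comparable.

Normalize each curve as 100 × (m − m0)/(mFD − m0). Here m is the centroid at a given time, m0 is the unlabeled centroid, and mFD comes from the new sample. The same mFD serves for both the free and bound states.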